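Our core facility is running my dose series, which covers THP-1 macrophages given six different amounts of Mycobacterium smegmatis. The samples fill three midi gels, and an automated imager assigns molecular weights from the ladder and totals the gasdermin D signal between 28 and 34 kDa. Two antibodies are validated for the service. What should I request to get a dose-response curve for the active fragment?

Ask them to replace the size window with a reference lane on all three gels. Supply differentiated THP-1 cells lysed after four hours of 100 ng/mL LPS and 30 minutes of 20 µM nigericin. Your window could capture two neighboring fragments, each reactive with both antibodies, and their total could distort the curve. Have the facility separate them on 12% gels and integrate only the peak aligned with the reference, normalized to actin. That should be the heavier peak, but supporting data are few, so inspect the lane traces yourself.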